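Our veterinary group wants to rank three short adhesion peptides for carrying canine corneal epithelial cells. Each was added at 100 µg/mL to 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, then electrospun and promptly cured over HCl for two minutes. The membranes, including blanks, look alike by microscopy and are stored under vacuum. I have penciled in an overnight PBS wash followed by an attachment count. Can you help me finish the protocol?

Replace the PBS wash with 12 hours in 1 M NaOH, with no rinse beforehand. Your peptides can still diffuse out of the cured fibers. After a night in PBS, all three could perform like the blank, and you might reject good candidates. Giving the base first keeps blended peptides in these membranes without additional coupling chemistry.

1. Move every membrane, blanks included, from vacuum into its own room-temperature NaOH bath for the 12 hours. The solution causes burns, so protect your skin and eyes. Treating the blanks accounts for the effect of alkali on adhesion.
2. Give repeated medium washes until the used and fresh medium stay at the same pH.
3. Fit the membranes into eight-well plates, irradiate with UV for 12 hours, and incubate in medium at 37 °C for 6 hours.
4. Confirm that extracts do not harm your cells. Should you need to quench aldehydes, wait until the base treatment is complete.
5. Add 50,000 cells in 500 µL to each well.
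6. Allow a few hours, shake for 10 minutes at 50 rpm, and calculate attached cells divided by attached plus floating cells. Without agitation, weak sticking masks the differences.
7. Repeat across several loadings, and watch for continuous layers over one to two days. Confirm specificity with 100 µg/mL free peptide, which should lower attachment, and a scrambled control, which should not.

A fair ranking also requires comparable retention. Spin fluorescent versions and track membrane and bath signals through 24 hours in water or NaOH. Transfer the treated samples to water for one more day, expecting little release. Match the standards for pH and test the dye by itself in alkali.

The approach works with several peptides, but its mechanism and durability over weeks are unknown. If a candidate is alkali-sensitive, consider coating or coupling it onto washed membranes instead.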